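Dear student,

Rice seeds kept warm and dry for months can germinate perfectly yet yield RNA that fails a routine quality cutoff. Storage probably damages the RNA, and soaking the seeds does not restore the score. Someone seeing only the extraction might blame the technique.

Similarly, marrow from a knockout mouse can make excess bone-resorbing cells in culture, while removing the same genes in the dish changes nothing detectable. The animal possibly conditioned those cells before collection. In each case, a sample's past can be mistaken for something else. Now to your proposal.

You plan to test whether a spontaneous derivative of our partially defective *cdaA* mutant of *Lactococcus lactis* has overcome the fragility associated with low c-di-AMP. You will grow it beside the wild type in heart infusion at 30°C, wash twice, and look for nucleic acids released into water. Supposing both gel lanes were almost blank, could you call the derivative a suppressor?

Your cells also bring a past to the bench. Their broth corresponds to the seed store or the donor mouse, although the mechanisms need not be related. After heart infusion, even the original mutant can stay fairly stable in water, probably because of the turgor it acquires while growing. Blank lanes could lead you to credit a new mutation with protection supplied by the medium.

Make the last culture in unsalted glucose-yeast extract broth, which uncovers the weakness that heart infusion, glucose-M17 and NaCl can hide. Use 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4 per litre. Inoculate wild type, derivative and original mutant at 1:100 from glucose-M17 starters, and harvest around OD600 0.5. Confine salt, at 0.05–0.2 M, to rescue controls. Claim suppression only if, without salt, the original mutant lyses and the derivative holds.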